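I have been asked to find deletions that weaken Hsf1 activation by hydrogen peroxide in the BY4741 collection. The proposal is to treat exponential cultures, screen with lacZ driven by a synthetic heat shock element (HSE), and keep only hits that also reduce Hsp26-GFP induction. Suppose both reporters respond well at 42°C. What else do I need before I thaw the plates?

I need to know that each reporter detects peroxide. In this strain, peroxide can induce lacZ while Hsp26-GFP barely moves, so confirmation could discard every hit. Since labs get different results, I'll test both in three exponential wild-type cultures with mock, heat and two peroxide doses, sampled early and late. A lone response stays a candidate, and I'll first probe its Hsf1 dependence through target mRNA and HSE mutation. If both respond under matching conditions, I'll require agreement. Otherwise, I'll screen with the responder and give the other no veto.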